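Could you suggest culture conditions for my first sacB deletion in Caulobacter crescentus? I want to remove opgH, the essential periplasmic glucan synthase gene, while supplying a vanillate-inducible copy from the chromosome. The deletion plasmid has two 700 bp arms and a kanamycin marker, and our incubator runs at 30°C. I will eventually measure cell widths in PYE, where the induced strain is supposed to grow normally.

The only guide you have to conditions is how the finished strain behaves. That leaves out everything cells go through on the way there. When a protective function is put under artificial control, it may be adequate for undisturbed growth and still fall short during transformation and selection.

Your protective function is glucan synthesis, which supports the envelope in dilute surroundings. PYE has low osmolarity, and that is probably why this construction can fail in it even with inducer. Equal arms would lead you to expect half deletions, yet you could find almost none and start redesigning a perfectly good plasmid.

Build the strain in M2G minimal medium with 0.5 mM vanillate. Nobody knows which stage is sensitive, so use it for recovery, integrant selection, outgrowth, sucrose counterselection and patching. Give each plating three to five days at first. Then test about 24 sucrose-resistant, kanamycin-sensitive colonies with primers outside the arms, and confirm vanillate dependence by spot dilution. Save PYE for your width measurements on the confirmed strain.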